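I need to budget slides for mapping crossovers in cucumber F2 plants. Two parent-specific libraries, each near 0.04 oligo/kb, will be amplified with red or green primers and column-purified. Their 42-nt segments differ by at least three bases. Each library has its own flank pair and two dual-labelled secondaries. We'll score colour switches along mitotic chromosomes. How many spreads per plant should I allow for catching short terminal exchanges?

That number depends on how visible a short segment is, and this design provides half as many detectors as there are sequences to detect. Two-stranded products carry each tag in two complementary versions. Neglecting one version weakens every observation alike, which repetition does little to repair.

Each parental paint will put four different flanks on the chromosome, with only two labelled. A short exchanged tip holds few oligos and might vanish in spread after spread. I'd undercount crossovers while spending extra slides on confirming the mistake.

The budget should therefore start with four secondaries per colour, eight altogether: both flank sequences and both reverse complements for each library, labelled at both ends to match its primers. Their ability to pair in solution doesn't cancel the brightness gained in cucumber. I'll premix each set at 10 µM and denature about 1 µL of each with the probes, for a single overnight hybridization at 37°C. Then I'll check cross-hybridization on an F1, and set the number of spreads from how often its tips are scorable with all four flanks of each paint covered.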